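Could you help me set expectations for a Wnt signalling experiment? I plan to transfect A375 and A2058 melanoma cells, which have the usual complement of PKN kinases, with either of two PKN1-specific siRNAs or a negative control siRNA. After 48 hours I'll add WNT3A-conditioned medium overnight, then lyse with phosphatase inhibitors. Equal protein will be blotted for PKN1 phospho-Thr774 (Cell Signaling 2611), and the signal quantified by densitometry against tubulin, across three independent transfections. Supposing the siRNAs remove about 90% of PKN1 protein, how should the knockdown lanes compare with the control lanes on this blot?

The outcome depends on what the antibody recognises. Thr774 lies in the PKN1 activation loop, which is nearly identical around Thr816 of PKN2, and Cell Signaling 2611 detects both phosphorylated kinases. Your cells express PKN2, and PKN1-specific siRNAs will leave it in place. These sites are largely phosphorylated even in resting cells, so PKN2 should contribute signal whether or not WNT3A affects it.

The two proteins can be separated by size, with PKN1 running at roughly 120 kDa and PKN2 at roughly 140 kDa. However, a short run or a generous densitometry box will combine them. If they contributed equally in control cells, for example, removing 90% of PKN1 would leave about 55% of the combined signal. Both siRNAs and all three transfections would reproduce this, and normalising to tubulin would not correct it.

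Run a low-percentage gel long enough to resolve the bands, identify PKN1 with an isoform-specific total PKN1 antibody, and quantify each band separately.

Expect the knockdown lanes to retain clear phospho-PKN signal. If the bands are resolved, the lower PKN1 band should fall to roughly 10% of control, assuming the remaining protein is similarly phosphorylated, while the upper PKN2 band persists. If they are measured together, you will see only a partial decrease, possibly a slight one in a line where PKN2 dominates.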